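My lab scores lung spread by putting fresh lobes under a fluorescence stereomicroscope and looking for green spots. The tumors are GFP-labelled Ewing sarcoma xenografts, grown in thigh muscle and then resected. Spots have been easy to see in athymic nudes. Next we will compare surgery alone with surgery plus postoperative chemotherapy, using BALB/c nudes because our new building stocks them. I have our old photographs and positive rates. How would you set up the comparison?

Any count of fluorescent lungs reflects both how many mice have metastases and how many of those have deposits big enough to see. A stereomicroscope has a detection limit just as a luminescence camera does, especially for tiny foci beneath the surface. BALB/c nudes can carry much smaller Ewing deposits than athymic nudes without an evident drop in incidence. Your controls could thus appear clean, hiding any benefit of chemotherapy at any sample size.

Make tumor on tissue sections the primary outcome from the outset.

Begin with surgery alone in roughly ten BALB/c nudes, adding athymic nudes for comparison if you can. Operate at 0.8–1 cm³ in both strains and log the days to resection, since a delay hints at smaller lung lesions. Waiting longer afterwards is not a dependable fix.

Photograph the lobes as usual, then fix all of them, with or without spots. Have evenly spaced levels stained with hematoxylin and eosin. Tabulate affected mice, foci per mouse and lesion size separately, using a human tumor marker where the morphology is unclear.

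Next, test both readouts. The stereomicroscope's sensitivity is the proportion of section-positive lungs that showed green spots. For the histology, take additional levels from negative lungs and reduce the spacing if you find missed tumor.

Finally, size each arm with n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)², where a and b are histological incidences without and with chemotherapy, and m is their average. This gives 80% power at two-sided 5% significance. Halving a provisional 50% requires about 58 evaluable mice per arm.

Support for the strain effect is slim, comes from luciferase work, and is not uniform among laboratories, so verify it in your pilot. If fluorescence must be the endpoint and performs poorly there, arrange to keep athymic nudes.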